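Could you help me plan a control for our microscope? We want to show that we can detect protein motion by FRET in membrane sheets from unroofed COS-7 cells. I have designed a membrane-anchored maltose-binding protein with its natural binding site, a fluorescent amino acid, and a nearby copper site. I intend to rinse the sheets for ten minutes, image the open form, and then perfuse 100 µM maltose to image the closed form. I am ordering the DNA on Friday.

Change the order to include W340A, and plan on 10 mM maltose. With its natural pocket, MBP made in mammalian cells can stay closed on what appears to be a host ligand. Extensive washing and even ion exchange may fail to free it, so a rinse cannot guarantee an open form. You could see no motion and wrongly blame a working microscope.

Here is how I would proceed.

1. Build two W340A reporters. Put one probe pair across the cleft, where closure shortens the distance, and one behind the hinge, where closure lengthens it. Order matching versions without the copper site.
2. Titrate maltose on the labeled sheets. The mutation raises Kd from around 2 µM to around 280 µM. The bound fraction is [L]/(Kd + [L]), so your planned 100 µM would fill only about a quarter of the sites, whereas 10 mM fills 97%.
3. Image the donor before and after adding copper, both without sugar and at saturation. Divide the after/before ratio by the same ratio for the version without a site, and subtract the result from one to obtain E.
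4. Look for opposite, saturable responses of approximately the size expected from the structures. Call the rinsed state open only once you have seen them.
5. Convert to distance by averaging 1/[1 + (r/R₀)⁶] over a Gaussian and adjusting its mean to match E. Assume a full width at half maximum of 8 Å, and check 6–9 Å. Direct inversion tends to understate the movement.

The retained ligand has never been identified to my knowledge, and the small amount of evidence concerns protein purified from HEK293T cells. To learn whether it applies to your COS-7 sheets, run your original design alongside. If it switches fully, you can keep it. If it reads closed regardless of sugar while the mutant responds, use the mutant.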